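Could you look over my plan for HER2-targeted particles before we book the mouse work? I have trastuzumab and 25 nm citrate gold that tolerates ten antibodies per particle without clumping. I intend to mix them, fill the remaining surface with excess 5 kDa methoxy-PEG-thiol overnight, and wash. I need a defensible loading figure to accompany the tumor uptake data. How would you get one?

Put a sulfur-terminated linker on the trastuzumab before anything else. Your backfill may do more than fill spaces: it can leave even a sparse, preadsorbed antibody layer undetectable. Linked antibody should survive at about half of input.

Couple 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate to the IgG at 2.5:1 overnight in HEPES-buffered saline, pH 8.6. Give it two hours with bare gold at your ratio, rechecking for clumping, then backfill overnight, all at 4 °C. Wash by centrifugation. Make your original version too, because groups disagree about this loss and you should test it yourself.

Count the washed particles at 450 nm (ε ≈ 1.1 × 10⁹ M⁻¹ cm⁻¹). Take 10¹², anticipating around 1.2 µg of linked IgG. Add DTT, heat with SDS (95 °C, 15 minutes), and spin down the gold. Read the supernatant on a fluorescently stained SDS gel against native and PEGylated trastuzumab. Convert mass to moles and divide by moles of particles, treating an absent band as an upper bound.

Before dosing, confirm that each batch binds HER2-positive cells better than PEG-only gold.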